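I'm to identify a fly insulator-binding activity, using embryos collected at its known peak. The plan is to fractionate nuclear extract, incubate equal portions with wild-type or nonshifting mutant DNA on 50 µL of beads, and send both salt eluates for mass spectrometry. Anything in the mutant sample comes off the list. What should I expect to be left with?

I'd normally fret about staging, but we're already collecting at the peak. What bothers me is treating the beads as blank space. So much surface, however faintly adhesive, can compete with real recognition. I remember that the growth factor FGF1 can stick to empty agarose beads, so that defective receptors mounted on them appear to work.

My mutant beads can likewise hold some factor, and both sets will hold plenty else. I may well get a long list with no leader, from which I've deleted the answer.

I'll cross them, then. One half gets a cold hour on mutant beads before its supernatant goes to fresh wild-type beads. The control gets wild-type first, then fresh mutant. That preclears both and removes factor from the control, which I'll verify by gel shift. With only one precedent, I can't promise success. I'll still expect many background proteins, and rank the second-round candidates by spectral counts and distinct peptides.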